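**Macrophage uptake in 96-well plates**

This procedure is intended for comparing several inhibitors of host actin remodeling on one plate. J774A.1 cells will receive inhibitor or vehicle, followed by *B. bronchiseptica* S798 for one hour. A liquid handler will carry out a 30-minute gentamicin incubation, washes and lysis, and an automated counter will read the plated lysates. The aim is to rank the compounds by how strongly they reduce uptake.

1. **Set the gentamicin concentration by experiment before programming the run.** The familiar 100 µg/mL normally gets an hour or more to act. Eliminating S798 in half that time takes something like 1 mg/mL, a figure resting on informal observation. Only about 0.01% of the inoculum is recovered even without inhibitors, so a little extracellular survival can make a strong compound look weak.

2. **Treat bacteria without macrophages.** Dispense the full inoculum into assay medium containing 0, 0.1, 0.3 and 1 mg/mL gentamicin for exactly 30 minutes. A smaller inoculum or longer wait would flatter the dose. Include every strain you will use.

3. **Wash and plate generously.** Washing prevents drug carryover. The detection limit must sit far below your lowest intracellular count, and a small spot can miss survivors. A million bacteria added means only around a hundred recovered from a vehicle well.

4. **Identify the lowest concentration giving no colonies.** The drug-free control must grow. Keep 0.1 mg/mL if it passes. If nothing passes, lengthen the exposure and test again. Bear in mind that this checks free bacteria only, so cell-attached survivors remain possible. Whether the top dose leaves all internalized bacteria unharmed is also unsettled.

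5. **Infect gently.** Leave out the plate spin and cap the multiplicity at about 100. S798 is cytotoxic, and damaged membranes expose internalized bacteria to gentamicin. Limited experience suggests that these two measures together avoid appreciable damage over a one-hour infection.

6. **Measure lactate dehydrogenase in the medium before lysis.** Include each inhibitor and untreated, uninfected wells, using your final exposure time. A compound that makes cells leak could otherwise pass for an uptake blocker.

7. **Decide which wells count.** Rank only compounds tested at the clearing dose with enzyme release close to the uninfected level, and repeat the others under gentler conditions.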